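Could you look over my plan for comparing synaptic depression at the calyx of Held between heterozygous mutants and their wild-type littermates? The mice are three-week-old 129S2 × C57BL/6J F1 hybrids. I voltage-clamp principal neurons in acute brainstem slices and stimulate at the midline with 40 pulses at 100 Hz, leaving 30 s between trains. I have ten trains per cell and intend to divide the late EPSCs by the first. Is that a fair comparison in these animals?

Yes, go ahead. This cross causes trouble in intact animals, where rapid spontaneous firing probably depresses the calyx before any sound arrives. Slicing disconnects the cochlea that drives that firing, and your 30 s pauses allow recovery, so each train starts from a rested synapse. You have no reason to change strain or sort cells by resting activity.

Average each cell's trains, divide the mean of the last five EPSCs by the first, and confirm that series resistance stayed stable. Then compare genotypes, treating cells as nested within mice.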